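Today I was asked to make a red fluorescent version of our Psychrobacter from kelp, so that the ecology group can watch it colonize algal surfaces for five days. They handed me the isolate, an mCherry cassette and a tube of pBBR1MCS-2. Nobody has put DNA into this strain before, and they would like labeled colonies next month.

Resistant colonies will appear only if cells receive the plasmid and keep copying it. My worry is that pBBR1MCS-2 sometimes cannot replicate in Psychrobacter, however good the mating. I'll therefore start with a native-replicon shuttle, adding a Psychrobacter plasmid's replication module to this backbone if necessary.

Other labs' results are mixed, and the plain vector allows complementation in at least one strain, so I'll try both empty in our isolate. I'll add mCherry only after recovering intact plasmid and checking that resistance persists through five days without selection.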